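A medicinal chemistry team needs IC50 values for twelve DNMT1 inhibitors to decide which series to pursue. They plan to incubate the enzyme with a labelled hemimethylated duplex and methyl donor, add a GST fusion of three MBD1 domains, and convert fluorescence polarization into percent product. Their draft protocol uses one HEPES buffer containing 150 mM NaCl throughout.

**Question 1. Why might the draft fail to rank the compounds?**

An IC50 requires a signal that distinguishes product from substrate. At 150 mM NaCl, tandem MBD1 binds both about equally, probably because multiple domains strengthen nonspecific electrostatic attraction. Inhibited and uninhibited wells can therefore look alike despite strong polarization. Detection should start at 400 mM NaCl with 1.5 µM fusion. Whether competitor DNA could rescue the lower salt is unknown.

**Question 2. How should the team establish that detection works?**

Findings vary between labs, and the recipe derives from one DNA sequence, so they must test their own substrate and product. They should use 10–20 nM probe in 20 mM HEPES, pH 7.4, containing 0.5 mM each of EDTA and DTT. At several salt levels from 150 to at least 400 mM, they titrate the fusion to several micromolar, since affinity falls as salt rises.

They then fit both dissociation constants, choose a salt giving a large Kweak/Ktight with product still nearing saturation, and use fusion near √(Kweak × Ktight). Standards spanning 0–100% product, read after 10–15 minutes, should give a straight line.

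**Question 3. How do they get from there to trustworthy IC50 values?**

Salt inhibits DNMT1, so each dose series should react without NaCl. They then add an equal volume of 3 µM fusion in 800 mM NaCl, or twice their own optimized concentrations. This stops methylation, makes detection selective, and frees the probe from DNMT1, whose binding would inflate polarization.

They convert readings to product using the standards and fit activity against inhibitor concentration. Before ranking, they test each compound on an enzyme-free 1:1 mixture of substrate and product. A shift there reveals interference with detection, which could masquerade as potency.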